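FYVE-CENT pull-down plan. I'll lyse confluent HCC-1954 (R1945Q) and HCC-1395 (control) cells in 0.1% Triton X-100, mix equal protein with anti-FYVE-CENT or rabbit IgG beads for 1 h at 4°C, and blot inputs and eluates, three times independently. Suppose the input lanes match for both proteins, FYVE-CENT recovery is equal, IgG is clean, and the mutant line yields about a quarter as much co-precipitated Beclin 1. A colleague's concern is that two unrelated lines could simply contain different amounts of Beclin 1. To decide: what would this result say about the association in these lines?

Your colleague's concern is easiest to judge by following Beclin 1 from the cell to the blot. Unrelated lines could certainly make different amounts, and mild Triton could leave different fractions in the pellet. But your input lanes measure what was actually offered to the beads, provided they come from the same cleared lysates, and they match. Abundance would need to differ roughly fourfold or more to explain the result alone, which an unsaturated blot would readily show.

Next, Beclin 1 must reach the beads on FYVE-CENT. Equal FYVE-CENT recovery shows that the mutation hasn't impaired capture by the antibody, and clean IgG argues against Beclin 1 simply sticking to beads. Some complex will dissociate during incubation and washing, so a modest difference in stability could be magnified in the eluate. With identical handling, that still reflects a difference between the complexes, although the fourfold figure shouldn't be read as a binding constant or an exact occupancy in living cells.

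The Beclin 1 left in the supernatant includes protein held by other partners. Here the backgrounds could matter, because these lines may differ in competing partners, phosphorylation or bridging proteins. Such differences could plausibly produce an effect of this size. They would offer another cause for the reduced association, while leaving the observation itself intact.

The result would therefore show that FYVE-CENT from HCC-1954 is associated with substantially less Beclin 1 than FYVE-CENT from HCC-1395, about a quarter as much per unit recovered under these conditions, and that Beclin 1 abundance doesn't account for it. This is consistent with R1945Q weakening the interaction. To attribute it to that substitution, compare wild-type and R1945Q FYVE-CENT at matched levels in one cell background.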